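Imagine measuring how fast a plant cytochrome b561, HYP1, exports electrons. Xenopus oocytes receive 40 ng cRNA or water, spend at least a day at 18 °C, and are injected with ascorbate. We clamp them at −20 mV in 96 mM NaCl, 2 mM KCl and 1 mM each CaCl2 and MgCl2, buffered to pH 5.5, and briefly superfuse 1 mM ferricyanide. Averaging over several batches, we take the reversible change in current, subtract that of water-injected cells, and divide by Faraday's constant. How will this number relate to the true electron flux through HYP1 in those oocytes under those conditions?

The conversion depends on each exported electron moving one net charge across the membrane. HYP1 takes an electron from cytosolic ascorbate and passes it through its hemes to ferricyanide, which stays outside. The clamp must compensate for that charge, so export appears as an inward current. Ferricyanide accepts one electron, and no further stoichiometric factor is needed.

The first thing to consider is whether protons cancel some of that charge. If one crossed with every electron, transport would be electrically silent. However, ascorbate oxidation releases its proton on the cytosolic side, and reducing ferricyanide needs essentially no proton uptake at pH 5.5. Neither half-reaction requires a proton to cross, so there is little reason to expect substantial cancellation. Any separate compensating flow is also limited, because the clamp prevents the depolarization that would drive it.

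The other concern is current through the oocyte's own pathways. Endogenous reductase activity, small junction potential shifts and the effects of ferricyanide's counterions should also occur in water-injected cells, so your subtraction handles them. What would escape it is a conductance activated by HYP1 turnover, for example through local acidification. That would have to be a sizeable fraction of the signal to matter. Brief applications limit chemical changes in such a large cell, and −20 mV is close to the usual chloride reversal potential, leaving little driving force for the prominent endogenous chloride channels. I would expect only a small contribution.

Your number should therefore be a good estimate of the true ferricyanide-evoked electron flux through HYP1, approximately one to one. Taking the magnitude of the corrected current, 100 nA corresponds to about 1.04 pmol of electrons per second per oocyte. This is the mean whole-oocyte flux at your voltage, pH and substrate concentrations, and turning it into a per-molecule rate would require counting HYP1 at the surface.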